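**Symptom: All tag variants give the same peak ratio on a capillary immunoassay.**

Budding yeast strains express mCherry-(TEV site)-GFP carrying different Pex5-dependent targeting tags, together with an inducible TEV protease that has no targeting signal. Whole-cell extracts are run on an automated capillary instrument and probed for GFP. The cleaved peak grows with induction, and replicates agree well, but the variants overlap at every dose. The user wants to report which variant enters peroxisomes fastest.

**Likely cause.** Peak areas report import speed only if imported reporter is safe from the protease. Peroxisomes accept folded proteins along with bound partners, so TEV probably enters on the reporter and finishes cutting inside. The fragments are the same size wherever they were made, and tags that differ about tenfold in import before cleavage can give matching traces. Neither a lysis control nor an import-deficient strain excludes this.

**Remedy.** Measure the location of mCherry in intact cells. It stays in the cytosol if severed from the tag before import, and it stays in the peroxisome if severed afterwards.

1. Keep reporter expression fixed. Prepare a protease-free control and a protease series spanning about a hundredfold.
2. Collect confocal images. Check that GFP is punctate in all samples and that mCherry is punctate without protease. Those spots confirm targeting but do not establish speed.
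3. Choose one protease level for all variants at which both diffuse and punctate mCherry can be measured.
4. Outline peroxisomes in the GFP channel. Subtract background, then divide mean peroxisomal mCherry by mean cytosolic mCherry to obtain B.
5. Calculate the fraction imported before cleavage, f = Bv/(Bv + 1 − v). Here v is the share of cell volume occupied by peroxisomes, for which 0.0085 is a literature estimate.
6. Rank the variants with the highest f first. The values are approximate because peroxisomes are barely resolved and their volume depends on growth conditions.

**Verification.** Protease entry is inferred and has not been shown directly, so test the ranking independently. Tag VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against a matched *pex5Δ* strain at several expression levels. Better sequestration gives less pigment. Finally, retest on your intended cargo, since the residues before the signal affect import.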